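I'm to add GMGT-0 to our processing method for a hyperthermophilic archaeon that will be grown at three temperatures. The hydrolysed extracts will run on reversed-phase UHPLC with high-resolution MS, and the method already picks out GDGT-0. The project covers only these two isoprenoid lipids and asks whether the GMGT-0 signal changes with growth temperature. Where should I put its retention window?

My instinct is to look ahead of the unbridged lipid. That would mislead me if I were after the branched compound brGMGT-1a, which on one reversed-phase method comes out as a double peak within the minute after brGDGT-1a. But my targets are both isoprenoid, and bridged isoprenoid tetraethers do elute a few minutes before their unbridged equivalents in reversed phase. The familiar order is the right one here. I'll set the GMGT-0 window over the few minutes before GDGT-0 and process the cultures as usual.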